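Dark holes open in the glowing layer of labelled bonds beneath an adhering vesicle when an osmotic shock raises water blisters there. The bonds have been driven aside, although they seemed immobile when left to thermal motion alone. It takes a load to reveal their mobility.

In yeast that cannot make adenine, it takes a shortage to reveal the activity of a protease introduced into mitochondria. Its targets persist until adenine is depleted, and the mechanism is unknown. What unites these examples is that mild conditions understate what a system can do.

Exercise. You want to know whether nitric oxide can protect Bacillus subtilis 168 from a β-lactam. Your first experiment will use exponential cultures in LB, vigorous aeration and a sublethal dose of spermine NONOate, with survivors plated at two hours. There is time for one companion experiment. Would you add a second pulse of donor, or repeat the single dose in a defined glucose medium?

Solution. With an extra pulse, all your evidence would still come from amply supplied cells, which may have ways around an obstacle. LB matches the unloaded bonds and the adenine-rich culture. E. coli in rich broth seems to get around inhibited respiration, keeping the proton motive force that killing requires. B. subtilis also has a flexible metabolism, so you might wrongly declare it unprotected, though this is only a suspicion.

Choose the change of medium, since in E. coli an unchanged dose protects far better in minimal glucose. Use minimal salts with 0.4% glucose and the tryptophan that this strain requires, and establish that the antibiotic kills in both media. Titrate the uncoupler CCCP to a nonlethal level and check that it protects before relying on it as a positive control, since depolarization can trigger autolysis in this species. Read membrane potential with DiSC3(5) after about 15 minutes of nitric oxide. If the suspicion is right, the minimal cultures should show both more depolarization and more protection.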